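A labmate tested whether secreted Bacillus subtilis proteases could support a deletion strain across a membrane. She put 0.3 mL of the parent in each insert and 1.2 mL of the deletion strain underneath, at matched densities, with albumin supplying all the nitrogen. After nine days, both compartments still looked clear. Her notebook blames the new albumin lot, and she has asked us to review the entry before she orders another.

The albumin may be fine, because this loading can stop growth by itself. Multiply density by volume for each strain, then divide the deletion strain's total by the sum. Here that gives 1.2/1.5, or 80% non-producers. At that level neither strain may grow measurably, probably because digestion products cross the membrane and are consumed before the parent recovers its investment in enzyme.

She should keep the same lot and set up three conditions. Put the parent underneath, lowering non-producers to 20%, where both should grow. Put the parent in an insert over cell-free medium, to separate dilution from suppression. Finally, repeat the original pairing on glutamate, which needs no digestion. Growth in all three would implicate the non-producer load.

Because reversal also changes position, she should next vary the inoculum ratio and albumin concentration in one arrangement, reading each culture until it plateaus, even beyond day nine. Labs working on other species disagree about the penalty, and some mixtures catch up with or surpass pure producers, so her threshold needs measuring directly.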